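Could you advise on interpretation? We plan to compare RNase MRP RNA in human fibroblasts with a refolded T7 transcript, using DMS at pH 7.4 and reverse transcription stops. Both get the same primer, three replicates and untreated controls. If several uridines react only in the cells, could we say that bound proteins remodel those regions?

Your samples share a sequence, but only one has been processed by a cell. Such molecules can differ in their chemistry as well as their partners, and a probe may register either.

The cellular RNA may contain pseudouridine, which is sequenced as U but apparently reacts more readily with DMS. Your transcript has none, so you could see remodelling where none occurs.

Keep those bands in the profile as candidate pseudouridines. Support for this reading is limited and varies between labs, so check it. Map DMS-free cellular RNA with the carbodiimide CMCT, reverse the ordinary adducts at pH 10.4 for four hours at 37 °C, and compare with a sample lacking CMCT. Sites positive in both assays are probably pseudouridines. Also probe protein-free cellular RNA and the transcript after identical refolding. Bands still confined to the cellular RNA would support modification.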